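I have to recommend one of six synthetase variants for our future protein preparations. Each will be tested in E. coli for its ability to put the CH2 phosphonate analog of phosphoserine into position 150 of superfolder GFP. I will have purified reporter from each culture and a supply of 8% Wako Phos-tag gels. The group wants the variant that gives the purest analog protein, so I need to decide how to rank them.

I should run the gels briefly and rank the variants by the share of protein in the high band. With this reporter on these gels, the analog form lags far behind the serine and phosphoserine forms, and it comes clear before they part from each other.

My instinct would be to run for hours and look between those two, since a phosphonate ought to bind more weakly. That would put me in the wrong part of the lane, and I could rank the variants on the wrong band. The extra time might also smear the analog, although that is less certain. Total fluorescence won't help either, because full-length GFP glows with other residues at 150.

Each gel therefore gets serine, phosphoserine and analog standards made in E. coli. I'll begin with 25 mA for 100–120 minutes and stop when the analog standard stands clear, with the other two still together. For each variant I'll calculate upper / (upper + lower). The highest fraction wins, and I'll send that sample for tandem mass spectrometry to confirm the residue.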